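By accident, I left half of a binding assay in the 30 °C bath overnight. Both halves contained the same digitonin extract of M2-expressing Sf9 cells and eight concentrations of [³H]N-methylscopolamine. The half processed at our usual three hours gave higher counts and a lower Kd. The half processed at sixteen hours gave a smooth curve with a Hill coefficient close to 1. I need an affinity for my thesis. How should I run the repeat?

Most people would discard the overnight tubes as denatured and repeat the three-hour assay. Here the overnight curve is probably the right one. Binding in this extract passes through a maximum near 20 minutes and sinks to a level that holds from 9 to 21 hours, seemingly because sites gradually lose affinity. At three hours it is still too high, even if five dissociation half-lives have elapsed. An equilibrium Hill coefficient near 1 is entirely compatible with this.

Two time points cannot distinguish settling from damage, so build a time course into the repeat. Use 3, 10, and 60 nM radioligand, taking several samples within the first hour and others at 3, 6, 9, 15, and 21 hours. Constant, nonzero specific binding over the last three times supports settling, while further loss points to inactivation. To check for a fragile subset of receptors, see whether a late saturating dose of radioligand restores the binding.

If all three concentrations level off, run fresh saturation curves at 15 hours and confirm that they match those levels. Expect a Kd around 10 nM.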